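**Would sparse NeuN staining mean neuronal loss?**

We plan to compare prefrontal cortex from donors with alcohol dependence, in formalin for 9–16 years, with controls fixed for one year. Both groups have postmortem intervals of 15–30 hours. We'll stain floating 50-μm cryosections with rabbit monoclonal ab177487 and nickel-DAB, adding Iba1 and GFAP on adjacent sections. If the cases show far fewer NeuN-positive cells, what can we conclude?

**Best answer**

Most reviewers would ask about decay before fixation, but your postmortem intervals are matched.

My concern is that you are counting through one binding site, in groups with different chemical histories. A probe reports only the sites it can reach, so the group with more covered sites looks depleted. Protein biochemists meet this when a real binding partner tests negative as a dimer and binds once split, probably because the site lay between the subunits.

Your cases have had many more years of crosslinking, which may hide the antibody's site, although that mechanism is unproven. You could end up blaming alcohol for the disappearance of neurons that are still there.

NeuN detection in old tissue depends on the individual antibody, and clonality is no guide. Yours works at one year but can show almost nothing from five onward, whereas mouse monoclonal Abcam ab104224 can still work at twenty. Results differ between labs, so pilot ab104224 on your oldest and newest blocks. Heat sections for 20 minutes in pH 6.0 citrate in a boiling bath, and use 1:5,000 for 18 hours at room temperature. Confirm with cresyl violet that neurons are present.

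Even then, NeuN, Iba1 and Nissl staining can fade with storage while GFAP can rise, so obtain controls fixed for as long as your cases.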